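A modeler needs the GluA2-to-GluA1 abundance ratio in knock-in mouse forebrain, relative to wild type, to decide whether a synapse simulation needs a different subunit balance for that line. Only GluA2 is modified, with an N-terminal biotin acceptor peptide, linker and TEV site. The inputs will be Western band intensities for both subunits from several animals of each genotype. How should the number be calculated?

Write each loading-normalized signal as S = kA, where A is abundance and k is signal per unit of protein. Dividing knock-in by wild type gives

S(KI)/S(WT) = [k(KI)/k(WT)] × [A(KI)/A(WT)].

For untagged GluA1, k cancels. For GluA2 it does not, since this tag lowers the signal by an undetermined mechanism. Untreated lysates would thus feed a false subunit imbalance into the model.

Removing the tag makes k comparable again. Incubate undenatured lysates of both genotypes with TEV or vehicle, then blot them together in the linear range with an antibody to retained GluA2, counting the whole band region. The required quantity is

R = (cleaved GluA2 KI/WT) ÷ (GluA1 KI/WT).

Is this certain to work? For this insert on GluA2, cleavage does restore the signal, provided digestion succeeds. Verify a single band near native size, loss of tag signal and unaltered wild type. There is no such assurance for other tagged proteins, and cleavage cannot undo a true shortage. Confirm any remaining deficit independently, and give the modeler R with its confidence interval.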